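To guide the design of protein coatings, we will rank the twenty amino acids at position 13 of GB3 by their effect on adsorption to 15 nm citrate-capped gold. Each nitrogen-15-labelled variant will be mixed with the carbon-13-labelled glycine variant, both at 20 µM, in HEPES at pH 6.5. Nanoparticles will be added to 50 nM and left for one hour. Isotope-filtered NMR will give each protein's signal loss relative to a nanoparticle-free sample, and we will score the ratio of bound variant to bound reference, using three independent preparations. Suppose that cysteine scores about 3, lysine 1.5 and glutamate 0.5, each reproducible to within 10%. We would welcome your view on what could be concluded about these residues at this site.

The NMR signal comes from freely tumbling protein. GB3 attached to a 15 nm particle tumbles too slowly to contribute, so signal loss measures removal from solution. A residue with no effect would score about 1, and sharing one tube cancels differences in particle dose and surface quality.

The first question is whether the proteins really compete for a measurable amount of surface. Each particle offers about 700 nm², enough for roughly 150–200 GB3 molecules, so 50 nM particles bind roughly 8–10 µM of the 40 µM supplied. Surface is limiting, and a score of 3 corresponds to losses of roughly 35% and 12%. Both are measurable, and depletion would only modestly compress the ranking.

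Other routes to signal loss also deserve consideration. Precipitation or cysteine oxidation occurring independently of gold is covered by the nanoparticle-free sample, and a small disulfide dimer would remain visible. Dimer adsorption could influence the exact cysteine score, but strong gold–sulfur bonding readily explains its lead. Transient contacts could broaden free-protein peaks, but would need to rival these substantial losses, which is unlikely once a persistent layer covers the gold.

Finally, adsorption may be effectively irreversible within the hour, so the ratios may reflect capture rates and should not be converted into binding free energies. For coating design, however, the share of surface won is the relevant quantity.

The results therefore support the ranking cysteine > lysine > glycine > glutamate at position 13 under these conditions, with differences well beyond the 10% scatter. Cysteine gives about threefold the reference's incorporation, lysine helps modestly and glutamate halves it, consistent with thiol binding and electrostatics at a negatively charged surface.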